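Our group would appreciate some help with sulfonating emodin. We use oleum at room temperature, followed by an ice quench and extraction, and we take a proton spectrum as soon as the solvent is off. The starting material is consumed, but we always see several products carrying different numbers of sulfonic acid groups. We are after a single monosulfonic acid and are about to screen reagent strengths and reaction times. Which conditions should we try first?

Keep your present conditions, and add about three hours of stirring in acetonitrile/hexane at room temperature before purification. The selectivity you want develops after the reaction. Outside oleum, emodin's sulfonation runs backward until essentially one monosulfonic acid is left, and even the disulfonated products are fully consumed. A screen judged on fresh crudes would only compare temporary mixtures.

1. Record your initial spectrum and log the time since quenching.
2. Put all of the residue into the solvent pair. Skip base washes and exhaustive drying, which could slow the presumed hydrolysis.
3. At one hour and again at three, analyze each layer and any precipitate, so that a compound changing phase is not counted as lost.
4. Quantify against an internal standard. The monosulfonic acid should accumulate, whereas returning emodin warns of overreaction.
5. After the di- and trisulfonated peaks disappear, chromatograph on silica in 10:1 ethyl acetate/ethanol and locate the remaining group by two-dimensional NMR.

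The separate contributions of solvent, acid and water are unknown, so let your spectra decide when to stop.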